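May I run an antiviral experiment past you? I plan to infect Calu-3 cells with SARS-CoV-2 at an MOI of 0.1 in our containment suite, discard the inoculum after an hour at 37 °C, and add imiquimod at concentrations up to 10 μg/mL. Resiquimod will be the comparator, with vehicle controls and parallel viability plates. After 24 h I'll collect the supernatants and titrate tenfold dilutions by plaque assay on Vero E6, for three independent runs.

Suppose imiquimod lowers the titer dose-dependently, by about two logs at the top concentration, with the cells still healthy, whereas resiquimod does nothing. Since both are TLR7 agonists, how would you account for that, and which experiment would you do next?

My first thought is that sharing a receptor doesn't make these drugs otherwise equivalent. Resiquimod is the more potent TLR7 agonist, so at comparable concentrations it should work if TLR7 were responsible, and Calu-3 cells probably have little functional TLR7 anyway. Imiquimod at 10 μg/mL is about 40 μM, enough for its other activities, including effects on adenosine signalling, mitochondrial complex I and acidic compartments.

Could drug carried into the plaque assay fake the reduction? I'd expect countable wells to be diluted a hundredfold or more even after a two-log drop, leaving roughly 0.1 μg/mL or less before the overlay. That is well below the concentration giving the large effect, so I can dismiss it. I also wonder about toxicity, but a hundredfold loss of virus from healthy cells is far beyond what unnoticed cell death would explain. Subtler metabolic changes would be a candidate mechanism.

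I would read this as real antiviral activity that is most likely TLR7-independent and, given when the drug is added, probably acts after initial entry. Next I'd repeat the imiquimod dose response in TLR7-knockout and control Calu-3 cells, or with a selective TLR7 antagonist, confirming in a TLR7 reporter line that the resiquimod and antagonist are active. I expect the inhibition to persist, with little induction of interferon-stimulated genes by either drug alone. If it does, time of addition with intracellular viral RNA and released titer would show whether replication or assembly and release is affected.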